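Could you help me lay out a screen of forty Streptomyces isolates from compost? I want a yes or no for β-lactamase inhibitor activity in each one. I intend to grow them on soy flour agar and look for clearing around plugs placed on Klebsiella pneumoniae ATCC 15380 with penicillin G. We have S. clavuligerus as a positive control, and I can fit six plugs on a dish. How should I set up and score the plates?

Give every isolate three matched plates, containing 0, 6 and 60 µg/mL penicillin G, and cut its three plugs from one culture. The customary 6 µg/mL picks up your control, but the inhibitor activity of soy-grown S. pratensis appears mainly at 60. A compost isolate that behaves similarly could be missed while the control looks perfect, although your collection may not contain one.

Include sterile plugs, which must give no zone, and make sure the lawn grows evenly at 60 µg/mL. Then score as follows.

- An isolate that clears at 6 but not at 0 is a candidate, with no need for further evidence from 60.
- An isolate that clears only at 60 is also a candidate.
- An isolate that clears at 0 is antibacterial, and that activity may conceal an inhibitor.
- An isolate that clears nowhere is negative for that medium and culture age, so record both.

Take the candidates forward to a cell-free β-lactamase assay, and keep those whose methanol extracts block nitrocefin hydrolysis when methanol alone does not.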